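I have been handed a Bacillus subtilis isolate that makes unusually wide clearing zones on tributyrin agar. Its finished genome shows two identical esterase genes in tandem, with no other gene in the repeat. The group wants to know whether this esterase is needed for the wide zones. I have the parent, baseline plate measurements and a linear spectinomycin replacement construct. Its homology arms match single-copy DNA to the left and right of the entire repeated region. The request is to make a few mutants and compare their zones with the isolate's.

My first question is where this construct can recombine. If its arms lay within the repeat, it could enter either copy, and I might recover insertions in only one. Unchanged zones could then mean that I had never touched the copy that matters. I would have to assign each insertion to a copy before reading the plates.

These arms lie outside the whole repeat, however. A double crossover removes both genes together, so there is only one intended product. That also suits the question, which concerns the enzyme as a whole. An ordinary deletion experiment will do.

1. I will run separate transformations, with a no-DNA control, and keep three independent mutants so that I am not comparing siblings.

2. I will streak each to single colonies to remove any parental cells.

3. I will confirm both cassette boundaries, pairing a cassette primer with a chromosomal primer beyond each arm. I will also check that an internal esterase product is absent, using the untransformed isolate as the positive control.

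4. I will compare growth, because a sick strain could make a small zone for unrelated reasons.

5. I will spot equal cell numbers of the mutants, the isolate and its parent on the same batch of agar. After equal incubation, I will measure clearing from each colony's edge, and I will repeat this on separate days.

If the zones shrink consistently while growth stays normal, I will restore the esterase region to check that clearing returns. If they stay wide, I will report that this esterase is not required at the resolution of the plate assay. That reading will be sound because the verified mutants have no copy left.

I have no need for a large colony screen or for reporters comparing the copies. I can order the confirmation primers and use the construct as supplied.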